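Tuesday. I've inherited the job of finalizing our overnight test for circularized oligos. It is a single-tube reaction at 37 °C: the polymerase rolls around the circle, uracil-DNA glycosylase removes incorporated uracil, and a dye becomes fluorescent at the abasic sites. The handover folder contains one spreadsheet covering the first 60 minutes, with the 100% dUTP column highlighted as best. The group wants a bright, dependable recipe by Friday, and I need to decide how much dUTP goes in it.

First I need to pin down when people will read this. In at five and out at nine makes 16 hours, so the spreadsheet can't answer my question. High dUTP fractions have the advantage for about 100 minutes, yet fractions under 2% or so come out brighter in long incubations. My working guess should be 1%.

I'll define f as dUTP/(dUTP + dTTP) and try 0, 0.5, 1, 2, 10 and 100%. Evenly spaced steps would skip the region I care about. The two nucleotides will always total 1 mM, with each of the others at 1 mM, dye at 50 µM and glycosylase at 20 U/mL. Circle, primer and polymerase stay fixed.

Is there enough dye? Possible sites are about f times the amount of that pool consumed. If the whole 1 mM gets used, sites match my 50 µM dye at 5%, and further uracil can't add labels. That's only bookkeeping, though, and I shouldn't mistake it for a measured threshold.

Could I calculate the optimum instead? I don't think so. Closely packed dyes quench each other and destabilize the duplex that makes them bright, which is the likely explanation, but dye depletion or poorer synthesis could matter too.

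So tonight I'll record all 16 hours, subtract the 0% trace, and rank on the last reading. I mustn't call it before going home, however neat the early replicates look. Tomorrow I'll check whether the high-fraction traces flattened while the low ones kept rising. If 0.5% is on top, Wednesday's run extends to 0.25 and 0.1%. On Thursday night I'll replicate the winner and the fractions flanking it.

The 1% and 100-minute figures rest on a single circle and dye, so the recipe will quote the advantage I actually measure. I'll also note that a new template, enzyme, dye or nucleotide concentration means titrating again, and that nobody should borrow the low fraction for short primer extensions or nick translation, where synthesis is limited.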